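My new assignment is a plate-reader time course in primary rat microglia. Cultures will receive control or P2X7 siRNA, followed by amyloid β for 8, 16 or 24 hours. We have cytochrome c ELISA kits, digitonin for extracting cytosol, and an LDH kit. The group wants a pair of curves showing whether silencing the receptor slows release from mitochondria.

An ELISA can only measure what reaches the plate. Over these hours, microglia may export cytochrome c in microvesicles, and silencing P2X7 may reduce that loading. Cytosolic curves could then converge or cross even if control cells consistently release more. I need to follow what the mitochondria lose, with untreated wells for each siRNA at every time.

1. I'll keep every well's medium, however low its LDH. After spinning at 800 × g for 10 minutes at 4°C, I'll combine the pelleted cells with the adherent ones.
2. I'll spin the supernatant at 10,000 × g, starting with 30 minutes, and retain both vesicles and liquid.
3. I'll lyse the vesicles and add 1 µg of carbonic anhydrase as a loading standard for a confirmatory blot. That blot will include mitochondrial markers, since mitochondria and apoptotic bodies can also pellet.
4. I'll count and fractionate the cells, titrating digitonin for each siRNA group.
5. I'll assay mitochondria (M), cytosol (C) and vesicles (V) at known cell equivalents, checking spike recovery in each buffer. Dividing M by a marker that treatment leaves unchanged, such as VDAC, gives m.
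6. I'll plot L = 100 × (1 − m_treated/m_untreated) for each group and time. I'll report control minus knockdown in percentage points, with confidence intervals across independent preparations, and show C and V alongside.

Then I need to balance the amounts, because degradation or reduced synthesis could also lower M. If the total holds, the treatment-induced change in (C + V)/(M + C + V) should order the groups as L does. If it falls, I'll assay the retained liquid and describe L as net depletion.

The evidence for export is slim and may not extend to primary cells. If extracellular cytochrome c is negligible throughout, C/(C + M) will do.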